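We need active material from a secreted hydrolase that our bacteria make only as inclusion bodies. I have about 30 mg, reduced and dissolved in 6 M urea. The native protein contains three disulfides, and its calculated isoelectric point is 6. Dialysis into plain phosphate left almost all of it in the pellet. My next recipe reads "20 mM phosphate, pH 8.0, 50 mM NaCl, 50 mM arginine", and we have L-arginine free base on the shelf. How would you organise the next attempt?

Set the phosphate and salt to pH 8.0 before adding the arginine (8.71 g/L), and do not readjust afterwards. Expect a reading near 10–10.5, and record it cold. It is tempting to restore the recipe's number, but the higher pH may help your protein fold, plausibly through stronger charge repulsion and faster disulfide exchange.

Next, take two portions of that buffer to pH 9 and pH 8 with HCl. You need these comparisons because the case for alkalinity rests on a single protein, and many others do well near 8. Skip the alkaline baths if your hydrolase is known to be damaged by base.

Dilute a little protein in stages on ice to below 2 M urea and no more than 0.5 mg/mL. Dialyse one bag per buffer in separate cold baths for about 16 hours, followed by 6–12 hours in fresh buffer. Use fresh urea and avoid longer exposure, since high pH promotes carbamylation, deamidation and disulfide damage.

Finally, spin the samples and assay them all at the same pH. Commit the rest to the condition yielding the most total activity.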